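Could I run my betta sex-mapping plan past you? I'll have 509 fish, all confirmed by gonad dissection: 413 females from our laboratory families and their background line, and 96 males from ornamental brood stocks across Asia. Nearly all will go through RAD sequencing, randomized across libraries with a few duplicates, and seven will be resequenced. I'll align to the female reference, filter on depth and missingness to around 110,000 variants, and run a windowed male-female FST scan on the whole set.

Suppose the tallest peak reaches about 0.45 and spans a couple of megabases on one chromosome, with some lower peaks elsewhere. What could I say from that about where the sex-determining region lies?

Let me think about what that scan compares. All your females come from the lab lines and all your males from ornamental stocks, so male-female FST is also lab-ornamental FST. Could ancestry alone reach 0.45 across two megabases? Easily, given related families, drift and selection on colour and fins. A fully sex-linked XY variant gives roughly 0.33 to 0.5, depending on the estimator, so height won't distinguish them. Nor can ancestry correction help when source and sex coincide completely. You need brothers and sisters from the same families, or both sexes within each stock, checking for male-specific heterozygosity. Until then, that peak cannot tell you where the sex-determining region lies.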